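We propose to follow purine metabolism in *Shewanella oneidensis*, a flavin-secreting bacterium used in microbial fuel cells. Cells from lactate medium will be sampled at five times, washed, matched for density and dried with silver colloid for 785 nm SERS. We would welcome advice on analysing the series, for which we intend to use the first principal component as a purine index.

This index presumes that washed cells present only one class of compound, although they are injured after washing. Injury can probably free molecules awaiting secretion, in amounts that shift with growth.

Flavins are the candidates here. If they reach the silver during drying, your largest component might track them, and a flavin pulse would be reported as altered purine metabolism.

That is only a suspicion for *Shewanella*. In *Pseudomonas aeruginosa*, however, drying apparently releases pyocyanin, which can dominate at 6 hours but not at 3 or 24, whatever the broth colour. Before naming any component, compare its loadings and each time point's spectrum with flavin and nucleobase standards on your colloid. Include the filtered final wash and supernatant from undried cells mixed with colloid. If flavin bands appear only with dried cells, suspect release, and exclude flavin-dominated harvests from the index.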